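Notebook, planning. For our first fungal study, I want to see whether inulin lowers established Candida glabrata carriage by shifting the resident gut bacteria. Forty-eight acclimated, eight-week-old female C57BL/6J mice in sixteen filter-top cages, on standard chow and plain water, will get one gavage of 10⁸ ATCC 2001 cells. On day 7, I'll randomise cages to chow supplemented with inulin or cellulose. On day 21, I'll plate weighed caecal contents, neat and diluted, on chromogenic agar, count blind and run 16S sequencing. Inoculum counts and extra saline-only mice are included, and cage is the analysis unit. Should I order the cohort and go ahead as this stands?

Eight cages per diet is reasonable for a substantial effect, and analysing by cage deals with cagemates sharing microbes through coprophagy. Standard chow already contains fermentable fibre, which may narrow the contrast with cellulose, but it still lets me ask whether extra inulin helps. Chromogenic agar is imperfect for identifying glabrata, though the saline mice should reveal any resident yeasts that could confuse my counts.

What I haven't justified is the word "established". These are healthy adult mice with an intact bacterial community, and ATCC 2001 is a human isolate long kept in culture, with no particular adaptation to their gut. Such mice generally resist Candida colonisation, which is why sustained carriage usually depends on antibiotics, though results in untreated mice differ between labs. Mine get plain water. A dose of 10⁸ cells could give positive faeces for a few days simply by passing through, then fall near or below detection before I randomise on day 7. Nothing in my schedule would reveal that until day 21. Plating neat contents improves sensitivity, but if the cellulose group is mostly zeros, inulin has nothing measurable to lower, however clearly the 16S profiles shift.

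Could I just add antibiotics? Continuous treatment would probably sustain the yeast, but it would also remove many of the bacteria through which I expect inulin to act. A short pretreatment followed by withdrawal might work, although I would then be studying a recovering community, and carriage might fade as it recovered.

I won't order the full cohort yet, because I think loss of carriage is more likely than not. I'll first pilot three cages under the planned conditions and three with a brief antibiotic pretreatment, using the same supplier, switching all to cellulose chow on day 7, and plating faeces on days 1, 3, 7 and 14 and caecal contents on day 21. The forty-eight mice can follow once a regimen keeps control counts high enough to show a tenfold drop.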